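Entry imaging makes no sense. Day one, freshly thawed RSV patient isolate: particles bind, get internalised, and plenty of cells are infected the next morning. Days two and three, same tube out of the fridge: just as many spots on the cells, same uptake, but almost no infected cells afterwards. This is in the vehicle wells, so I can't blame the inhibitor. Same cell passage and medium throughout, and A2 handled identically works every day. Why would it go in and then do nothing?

Most likely, the isolate's F protein is losing its prefusion conformation in the fridge. Particles can still attach through G and be endocytosed without working F, but they can't fuse, so the genome never reaches the cytoplasm. Your spots count live and dead particles alike. Many patient isolates are less stable at 4°C than at 20°C, and a day in the fridge can inactivate a sensitive one, while laboratory strains such as A2 generally lose little.

Rewarming won't rescue that tube, so the fix is to use a fresh aliquot each day. Snap-freeze single-use volumes when you next harvest, store at -80°C, thaw quickly at 37°C and use promptly. If it must wait, hold it at about 20°C rather than assuming ice is safe, and keep the wait short, since prefusion F declines there too.

To confirm it, I'd do these in order:

1. Compare a fresh thaw with aliquots held at 4°C and 20°C for 24 and 48 hours, all on the same cells on the same day. Equal spots with falling infection establishes that storage is responsible, and greater loss at 4°C implicates cold. Include a few hours on ice and at 20°C to find your working window.
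2. Stain unfixed particles with a prefusion-specific antibody, such as D25 or nirsevimab, and in parallel with palivizumab for total F. A falling ratio in the isolate, with little change in A2, supports loss of prefusion F. Even a partial fall counts, since noninfectious virus can retain substantial prefusion signal.
3. If the ratio is unchanged, consider aggregation or other particle damage. Larger, brighter spots suggest clumping, while medium turning purple suggests pH drift, which HEPES and a tightly capped tube will limit. An R18 or DiD dequenching assay, with a fusion inhibitor as the negative control, can separate failed fusion from a later block.

If fresh aliquots also prove inconsistent, use freshly harvested virus and run the comparisons together. If you label the particles, do it on the day and check infectivity afterwards.

Set aside the isolate's inhibitor data from days two and three, since they mostly describe uptake of noninfectious particles. Even fresh stocks contain many of those, so keep a matched infection readout beside every imaging condition. A working fusion inhibitor could give exactly the same picture of normal uptake with no infection.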